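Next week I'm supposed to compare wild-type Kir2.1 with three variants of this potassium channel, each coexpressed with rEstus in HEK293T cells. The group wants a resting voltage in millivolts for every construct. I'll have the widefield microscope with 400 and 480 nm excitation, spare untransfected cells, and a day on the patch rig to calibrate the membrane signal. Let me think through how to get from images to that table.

The choice of pixels needs the most thought. At 400 nm these cells show bright internal spots that are faint or missing at 480 nm, so a tidy 480 nm image won't tell me what an outline contains. Including spots pulls F480/F400 down, and a membrane calibration calls that depolarization. I could end up describing a working channel as a weak one.

For acquisition, I'll hold the cells at pH 7.4 and 23 °C, excite at 400/10 and 480/10 nm, and collect at 525/50 nm. I'll take six pairs at 1 s per wavelength, drop the first while the ratio settles, and average the other five.

Then I'll trace each periphery with both channels on screen, cutting out stretches that overlap spots or have poor membrane localization. That single mask goes on both images to give

R = (F480 − background480)/(F400 − background400).

F400 is weak and overlaps autofluorescence, so its background deserves particular care.

The clamped cells must get identical treatment on the same setup. I'll fit their ratios with

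R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)],

and convert the resting cells with

V = Vhalf − k·ln[ΔR/(Rmax − R) − 1].

Any cell near either plateau gets flagged as unreliable.

Rims haven't been proven to outperform whole cells, so I'll compute both ratios for each construct and image the untransfected dish with the same settings. Agreement would let me use either region. Lower whole-cell ratios mean staying with the rim. I'll mask spots that occur only in expressing cells, and also subtract autofluorescence if the untransfected cells have equally bright ones.

If there's no time for that comparison, the calibration and all four entries in the table will come from spot-free rim pixels.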